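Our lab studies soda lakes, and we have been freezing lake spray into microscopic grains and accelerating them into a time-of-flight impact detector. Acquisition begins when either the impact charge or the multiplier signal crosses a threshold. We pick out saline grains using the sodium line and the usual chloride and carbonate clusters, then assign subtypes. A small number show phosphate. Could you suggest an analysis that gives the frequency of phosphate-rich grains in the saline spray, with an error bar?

Your two ways of starting acquisition may admit different grains to the saline group. When sodium ions trip the multiplier threshold, the trace begins too late to include them. Grains rich in chloride or carbonate have clusters to fall back on, but phosphate-rich ones can be rejected before you ever assign subtypes. A frequency based on all saline grains would then be too small, however clean the traces are.

Sort the events by trigger, using the log or the presence of the earliest peaks. Find the proportion f of saline grains recorded from impact. Should all k phosphate grains belong to that set, f^k gives the probability of a coincidence. Otherwise, use the binomial tail.

If coincidence is unlikely, divide the impact-triggered phosphate count by the impact-triggered saline count and give an exact binomial interval. Quote the pooled frequency alongside it as a cautious low figure.

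Evidence for this effect is sparse, so measure it in your own spray. Delete everything through the sodium peak from full traces and see which remain saline. Bear in mind that the restricted frequency will run high if phosphate grains cross the charge threshold more easily.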